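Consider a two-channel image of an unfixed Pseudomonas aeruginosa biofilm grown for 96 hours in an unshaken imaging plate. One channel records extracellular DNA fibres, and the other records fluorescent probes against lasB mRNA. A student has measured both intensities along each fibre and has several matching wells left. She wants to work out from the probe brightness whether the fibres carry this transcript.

Background-corrected brightness scales roughly as N × a, where N counts retained transcripts and a is the fraction probes can reach. Binding to DNA holds a near zero in native fibres, so darkness cannot establish that N is zero. Cutting DNA raises a, but dissolving fibres removes N. The product therefore peaks at partial digestion.

Accordingly, she should expose separate wells to 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I at 37°C for 30 minutes, rinse and hybridise. Locating RNA requires continuous fibres, so she keeps the lowest clearly labelled dose. Because a depends on digestion, comparisons require identical treatment.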